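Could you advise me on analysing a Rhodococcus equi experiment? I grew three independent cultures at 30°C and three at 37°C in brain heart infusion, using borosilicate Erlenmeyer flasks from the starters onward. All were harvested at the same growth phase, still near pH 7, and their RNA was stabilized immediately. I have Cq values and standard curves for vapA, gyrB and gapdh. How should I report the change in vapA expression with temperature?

Use your 30°C cultures as the calibrator and report an ordinary efficiency-corrected fold change. Such a baseline needs extra scrutiny when the cells have grown in plastic, because some plastic tubes switch vapA on at 30°C and shrink the apparent response. Your flasks were glass throughout, so you have no reason to regrow anything or compare vessels.

1. Obtain each gene's amplification factor per cycle, A, from its standard curve. Perfect doubling gives a value of 2.
2. For every gene and culture, calculate Q = A^(mean Cq at 30°C − Cq of that culture).
3. Confirm that gyrB and gapdh are stable across the two temperatures, then divide the vapA Q by the geometric mean of their Q values.
4. Compare the groups on a log scale, counting each independent culture once, and convert the difference and its confidence interval back to a fold change.

Expect a contrast on the order of a hundredfold. A weak but measurable signal at 30°C is normal and belongs in the calculation.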